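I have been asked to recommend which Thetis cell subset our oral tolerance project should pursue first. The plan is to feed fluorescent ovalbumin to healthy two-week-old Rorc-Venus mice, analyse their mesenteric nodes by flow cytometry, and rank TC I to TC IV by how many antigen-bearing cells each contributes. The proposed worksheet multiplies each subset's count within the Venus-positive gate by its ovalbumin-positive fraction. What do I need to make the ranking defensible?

The ranking depends on complete subset counts, and this worksheet handicaps TC I. About 40–50% of them are Venus-negative in mesenteric nodes at two weeks, whereas TC II–IV are nearly all positive. The error won't cancel across subsets and could change their order. RORγt-Cre tracing offers no way round it, as most of the negative TC I stay unlabelled.

I'll keep Venus gating for II–IV and define TC I independently. That means live singlets, ideally CD45-positive, minus everything with TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88, Ly6C or high Siglec-F, followed by an MHCII-high, NCAM1-positive gate. Venus will just be something I report within it.

Both terms in the multiplication must come from this gate. Scaling up the old count would assume that Venus-negative cells carry antigen as often as positive ones, when I can read that directly. I'll multiply total TC I by the ovalbumin-positive fraction of that total, set the product against the other three subsets, and make my recommendation from that ranking.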